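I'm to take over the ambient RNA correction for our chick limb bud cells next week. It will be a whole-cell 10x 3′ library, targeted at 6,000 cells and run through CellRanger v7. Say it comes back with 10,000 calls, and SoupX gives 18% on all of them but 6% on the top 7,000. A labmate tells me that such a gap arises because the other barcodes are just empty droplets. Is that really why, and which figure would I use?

That explanation is possible, but it isn't settled. Even in tissue where surplus low-UMI calls are known to raise the estimate, their identity hasn't been shown. Mine might be empty droplets, damaged cells or real cells with little RNA. A falling percentage wouldn't distinguish among those, so I can't discard barcodes on that basis alone.

I need two things to decide. First, I'll add cutoffs at 6,000 and 8,000 to see whether the estimate really levels off in this chick sample. Second, I'll cluster all the calls and see whether the barcodes I'd be dropping have distinct markers. Merely forming their own cluster won't count.

If they have markers, I'll start by trying to keep them, with contamination estimated from the confident cells.

If they don't, and the plateau holds, I'll rerun with `--force-cells=7200`. I want a remnant of the low peak on the log-UMI histogram, and I'll go to 8,400 if there isn't one. Then I'll correct with the capped run's estimate, cut the remnant at the trough, and apply our normal limb bud filters.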